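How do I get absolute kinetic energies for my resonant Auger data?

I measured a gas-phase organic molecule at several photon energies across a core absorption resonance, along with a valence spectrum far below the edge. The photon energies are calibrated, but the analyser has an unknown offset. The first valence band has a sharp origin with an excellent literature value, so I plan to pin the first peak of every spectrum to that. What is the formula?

Your kinetic energies could come out tenths of an eV too high. On resonance, nuclear motion redistributes vibrational intensity, so the first visible peak may be vibrationally excited.

Use the literature origin to calibrate your direct spectrum. Then overlay each isolated resonant valence band on its direct counterpart, at matched resolution and every photon energy. Choose the band whose shape changes least, even if it is broader. Give its prominent peak that same feature's direct binding energy, BE_ref, measure its position, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to each kinetic energy axis.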